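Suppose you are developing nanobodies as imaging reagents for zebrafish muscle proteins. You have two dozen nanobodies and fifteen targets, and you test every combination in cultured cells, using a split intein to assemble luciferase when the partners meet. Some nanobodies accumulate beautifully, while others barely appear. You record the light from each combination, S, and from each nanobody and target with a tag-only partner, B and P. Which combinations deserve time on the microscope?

Your instinct will be to divide by B times P. But doubling that product need not come close to doubling background, and if you divide anyway, you reward a nanobody for being scarce. So measure the relationship. Alongside your candidates, run dozens of deliberately mismatched pairs covering the same expression range. For those mismatches only, plot log S against log(B × P) and fit a straight line. Now take each candidate's log S and subtract the line's prediction at its product. The combinations standing highest above your line go to the microscope first.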